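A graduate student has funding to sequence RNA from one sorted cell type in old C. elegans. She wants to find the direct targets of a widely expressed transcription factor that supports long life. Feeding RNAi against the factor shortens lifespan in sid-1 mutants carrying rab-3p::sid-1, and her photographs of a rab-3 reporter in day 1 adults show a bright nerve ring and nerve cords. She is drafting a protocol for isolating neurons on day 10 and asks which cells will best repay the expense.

**Question 1. Do her data justify choosing neurons?**

They do not yet justify it. Her photographs describe young adults, but the worms ate RNAi bacteria for weeks. The rab-3 promoter can become active in the intestine from about adult day 5, especially at the posterior end, and a rab-3p::sid-1 strain can respond to RNAi against a gut gene. The factor may therefore act in neurons, intestine or both. Omitting the transgene would not distinguish these, because that removes both sources of knockdown. Sequencing neurons could yield a convincing target list from the wrong tissue.

**Question 2. What should she do before sorting cells?**

She should image the reporter on days 1, 5 and 10, and later if possible, using nontransgenic worms of the same age to judge gut autofluorescence. Since silencing can occur without visible fluorescence, she should also challenge the actual strain with elt-2, bli-3 and unc-112 RNAi, which test intestine, hypodermis and muscle. RNAi-competent animals provide the positive control.

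Those developmental tests can miss a late leak, so the key measurement is silencing of a fluorescent reporter inside and outside neurons in old adults. Unrescued sid-1 mutants should go through every assay, because they can retain some gut silencing, and their lifespan should be unchanged by the target RNAi. Finally, she should knock down the factor in rde-1 mutants rescued with nhx-2p::rde-1, verify intestinal knockdown and measure survival.

**Question 3. How should the outcomes direct her spending?**

If silencing stays neuronal with age, or verified gut knockdown leaves lifespan unchanged and other tissues test clean, neurons are a sound choice. If gut knockdown shortens life similarly, the intestine is the better-supported choice, although neurons may still contribute. Leakage is documented in only a few lines and has not been shown to cause a lifespan effect, so her own checks should decide.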